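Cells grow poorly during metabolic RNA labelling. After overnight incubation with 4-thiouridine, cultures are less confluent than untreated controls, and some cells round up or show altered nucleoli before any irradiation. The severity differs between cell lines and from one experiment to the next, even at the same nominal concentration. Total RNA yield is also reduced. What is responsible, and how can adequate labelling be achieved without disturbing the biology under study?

The likely cause is 4SU itself, which inhibits rRNA synthesis and processing, particularly above about 50 µM. The resulting nucleolar stress slows growth and lowers RNA yield. Uptake depends on nucleoside transporters, growth rate and cell density, hence the variability.

For each line, compare 10, 25, 50 and 100 µM overnight with 100 to 200 µM for one to two hours. Measure incorporation by biotinylation and dot blot, and choose the lowest adequate exposure that preserves growth and nucleolar NPM1 staining. Short pulses favour newly made RNA, whereas longer labelling covers stable species better.

Standardise seeding density and medium volume, use single-use aliquots, and shield cultures from light to avoid photodamage. If no dose is both tolerated and sufficient for crosslinking, use 254 nm irradiation without 4SU.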